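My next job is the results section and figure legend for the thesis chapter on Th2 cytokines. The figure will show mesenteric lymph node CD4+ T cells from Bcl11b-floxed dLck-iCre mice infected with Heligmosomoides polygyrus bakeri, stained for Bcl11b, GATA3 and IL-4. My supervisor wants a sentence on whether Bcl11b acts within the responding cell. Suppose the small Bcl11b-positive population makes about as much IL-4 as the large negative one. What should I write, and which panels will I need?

The natural first draft is, "IL-4 production was similar with and without Bcl11b, so the requirement is not cell-intrinsic." That would be wrong. In these nodes during this infection, cells that escape deletion are impaired along with the deleted ones. Both shift from high towards low GATA3, and fewer of their GATA3-high cells make IL-4. Yet mutant cells do have an intrinsic defect, which shows when they share a host with control donor cells. A figure with only my two gates would hide all of this.

So I need to build it in this order.

First, I need separate mice given the same infection, preferably dLck-iCre animals with no floxed allele. Panel A will show GATA3 in their CD4+ cells beside my escapers and deleted cells. Panel B will show the IL-4+ share of GATA3-high cells in all three. If escapers fall below the controls, I can write that both populations are impaired.

Second, my supervisor's sentence needs a mixed marrow chimera. I will reconstitute lethally irradiated CD45.1 recipients with equal parts CD45.1/CD45.2 Cre-negative floxed marrow and CD45.2 mutant marrow, and leave them at least eight weeks before infection.

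Third, I will use the CD45 stains to drop recipient cells and split the donors. Panel C will plot GATA3+ IL-4+ cells as a percentage of each donor's CD4+ T cells, paired by mouse. Mutant values below those of responding controls will justify the word "intrinsic".

The legend should say "Bcl11b-positive cells from mutant mice" and avoid "wild-type", because staining does not prove that both alleles are intact. Too little IL-4 from the deleted majority belongs in the discussion, as the likely reason for the escapers' weakness.

I will draft the text around A and B, and write the sentence on intrinsic function once C is in hand.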